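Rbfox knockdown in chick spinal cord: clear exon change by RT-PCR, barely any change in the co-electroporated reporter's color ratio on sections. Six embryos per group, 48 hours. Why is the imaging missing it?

Most likely, the color ratio is lagging behind the splicing change. The reporter starts expressing within hours of electroporation, while the knockdown needs a day or more to deplete Rbfox. Fluorescent proteins are stable, so much of the signal at 48 hours may have been made before splicing switched.

The quickest test is RT-PCR on your existing cDNA with primers specific to the reporter, assuming your first assay measured the endogenous exon. Include a no-RT control, because plasmid carries over. If the reporter RNA has shifted, the problem is protein lag or image analysis. If it hasn't, the reporter itself isn't responding.

For lag, collect at 72 to 96 hours, or use a doxycycline-inducible reporter switched on at about 36 hours and imaged 12 to 24 hours later. Destabilized fluorophores also help, at the cost of signal.

The next possibility is that you're averaging over the wrong cells. Rbfox is mainly expressed in postmitotic neurons, so reporter-positive progenitors can dilute the effect, as can cells that received little knockdown construct. You can check this on your current sections by measuring background-subtracted ratios in individual mantle zone cells, ideally with Rbfox staining in far red to confirm depletion. Compare one median per embryo at matched axial levels.

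If the reporter RNA doesn't shift, suspect overexpression or missing regulatory sequence. A baseline already near full skipping or inclusion, unlike the endogenous exon, is a warning sign for either. Try five to ten times less reporter, around 0.1 to 0.2 µg/µl, keeping the knockdown dose constant. Also check that the minigene includes the conserved Rbfox sites, which can lie several hundred bases or more into the intron, and extend it if necessary.

I wouldn't add embryos yet, since six per group should reveal a large shift. If the reporter remains insensitive, BaseScope with junction probes will show the endogenous change on sections, with the unelectroporated side as your control.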